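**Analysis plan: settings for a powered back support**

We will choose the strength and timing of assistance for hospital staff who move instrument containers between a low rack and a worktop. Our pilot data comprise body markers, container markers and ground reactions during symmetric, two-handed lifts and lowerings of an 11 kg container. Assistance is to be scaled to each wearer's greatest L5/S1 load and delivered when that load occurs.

**Rationale.** Both settings depend on peaks that tend to occur while weight is passing between a surface and the hands. Assigning each hand F = −(m/2)(a − g), from container mass, acceleration and the gravity vector, ignores this sharing. Peaks may be up to about 25% too high and shifted towards the transfers. A device tuned to them could push too hard, early in pickup and late in placement.

**Primary measurement.** Settings will come from new trials with six-axis handle load cells and simultaneous ground reactions. Container markers will be used to transform forces, moments and application points into laboratory coordinates. These will act as external loads for the full cycle, with no container mass added.

**Pilot data.** We will apply the formula and identify pickup and placement from vertical container position, without equating first movement with full hand support. Each handling phase will be divided into quarters, with early and late peaks tabulated separately. Modelled peaks in the first and last quarters will remain provisional regardless of repeatability.

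**Quality control.** For every trial, we will compute the vertical pelvis residual, the artificial force needed to reconcile the model with measured ground reactions. Its peak must be below 5% of peak net external force, and its root-mean-square below 5% of that force's root-mean-square. Passing the second test alone is insufficient, because a whole-phase summary can mask transfer errors. Loads coinciding with spikes will not inform settings.

**Local verification.** Evidence across laboratories is mixed, and the error may differ for our containers. We will therefore process the instrumented trials with both measured and modelled hand forces, comparing peak size and timing. No fixed correction will be used.

**Reporting and decision.** Mid-phase loads will be reported with greater confidence but will not stand in for task maxima. Unverified transfer peaks will be labelled uncertain in size and timing, and more likely high than low. Only validated peaks will determine assistance, and conclusions will cover symmetric handling only.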